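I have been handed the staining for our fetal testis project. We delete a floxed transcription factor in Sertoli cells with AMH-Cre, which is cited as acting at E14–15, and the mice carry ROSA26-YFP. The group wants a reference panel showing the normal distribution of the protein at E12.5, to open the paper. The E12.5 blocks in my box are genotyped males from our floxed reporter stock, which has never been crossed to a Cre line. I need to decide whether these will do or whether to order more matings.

My first thought is whether E12.5 is early enough to count as normal. In embryos carrying this driver, it may not be. Essentially all Sertoli cells can be YFP-positive by then, and a target protein can disappear about a day later. The cited date only tells me that recombination has happened by that stage. Results differ between labs, so anyone wanting a baseline in Cre carriers should check their own colony, starting before E12.5.

But these blocks come from a stock with no Cre. Nothing in them can excise the floxed exon, so the timing of the driver has no bearing on this panel. I can use them as planned, with no extra matings.

I will section several embryos and stain for the protein alongside SOX9 to identify Sertoli cells in the cords. I will include a section without primary antibody to judge background, and keep the imaging settings constant. The legend will give the stage and genotype, and describe the panel as normal E12.5 expression in Cre-negative testes.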